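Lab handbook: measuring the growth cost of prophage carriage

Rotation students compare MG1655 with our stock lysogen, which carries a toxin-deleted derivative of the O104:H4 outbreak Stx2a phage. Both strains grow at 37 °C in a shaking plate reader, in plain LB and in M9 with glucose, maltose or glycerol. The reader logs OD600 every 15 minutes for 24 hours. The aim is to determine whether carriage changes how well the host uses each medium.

Most newcomers compare final ODs and call any shortfall metabolic. However, lysogens of this phage or close relatives can double normally in LB, then crash to roughly 10-30% of the parent's final OD, apparently through spontaneous induction.

1. Plot the entire curve and calculate 1 − final/peak. Endpoints conceal a decline that begins early in stationary phase.

2. In every medium, assay the exponential starter and final whole culture by qPCR, because induction varies with medium. With ΔCt = Ct(phage) − Ct(chromosome), the fold increase is 2^[ΔCt(starter) − ΔCt(final)].

3. Combine the results. Falling OD with a large increase supports induction, while M9 defects that do not track copy increases support a metabolic cost.

4. Fit the second growth phase if M9 curves show two, since the first can reflect LB carryover.

5. Check survivors by colony PCR, because prophage loss would change the comparison.

6. Pilot every strain, including ours, since the crash is probable but unverified for toxin-deleted derivatives. Other Stx2a phages may differ, and uninduced 933W lysogens can release no detectable phage.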